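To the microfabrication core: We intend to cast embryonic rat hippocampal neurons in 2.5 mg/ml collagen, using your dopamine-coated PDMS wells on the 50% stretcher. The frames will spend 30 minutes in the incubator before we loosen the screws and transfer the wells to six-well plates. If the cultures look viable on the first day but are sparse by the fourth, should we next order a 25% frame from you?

Before we machine anything, consider what state your sample is in when the frame moves. Particles in a fluid can turn and slip as their container shortens. Once they are joined into a solid, they have to bend, and the load can reach anything trapped among them.

After half an hour in the incubator, your collagen is such a solid, with neurons trapped inside. Loosening the screws then buckles the fibrils, and most of the neurons die within three days despite looking viable at first. Stress from the gel is the probable cause, though that is unproven. You would naturally conclude that 50% is more than neurons can bear, yet they survive the same strain when it is released early. Nobody can promise that a late release at 25% would spare them.

So keep your frame and change when you loosen it. Load ice-cold, neutralized collagen with the cells, wait about five minutes at room temperature, and release while it is still partly liquid. The 30 minutes at 37 °C come afterwards. Because batches gel at different speeds, first image some labelled collagen and pick the earliest release that aligns well once short fibrils appear. Then compare your cultures with unstretched ones on day 3, using both live/dead staining and a metabolic assay.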